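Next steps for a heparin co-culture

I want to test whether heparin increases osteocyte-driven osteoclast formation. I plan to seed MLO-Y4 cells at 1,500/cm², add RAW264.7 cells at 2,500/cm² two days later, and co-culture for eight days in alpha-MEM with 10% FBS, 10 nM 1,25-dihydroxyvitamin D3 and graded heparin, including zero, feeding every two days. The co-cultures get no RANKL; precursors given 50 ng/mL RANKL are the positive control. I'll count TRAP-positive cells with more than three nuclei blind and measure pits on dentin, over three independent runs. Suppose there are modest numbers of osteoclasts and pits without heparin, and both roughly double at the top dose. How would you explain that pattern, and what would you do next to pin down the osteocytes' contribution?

RAW264.7 cells become osteoclasts when RANKL engages their RANK receptors. MLO-Y4 cells supply both RANKL and its decoy receptor, osteoprotegerin (OPG), and vitamin D shifts that balance towards RANKL. Could the vitamin D be producing osteoclasts directly? It would have to replace the RANK signal, and at 10 nM it does not drive these precursors to become multinucleated, dentin-resorbing cells on their own. It is also identical at every heparin dose.

The modest baseline therefore reflects osteocyte-supported differentiation, and heparin enhances it. The likeliest explanation is that heparin binds OPG and hinders its capture of RANKL, leaving more available to the precursors. Since cells and pits double together, the extra resorption probably comes from more osteoclasts, with little change in the activity of each.

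Next, locate heparin's action by running the same doses on RAW264.7 cells alone with submaximal RANKL, with and without recombinant OPG. Enhancement only when OPG is present would support relief of inhibition, while enhancement without it would indicate an effect on the precursors. Then knock down OPG in MLO-Y4 cells, which should raise the baseline and shrink heparin's effect if this explanation is right. Knocking down their RANKL should largely abolish osteoclast formation, confirming the source of the signal. Finally, measure osteocyte RANKL and OPG transcripts and protein to distinguish altered production from neutralisation of secreted OPG.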